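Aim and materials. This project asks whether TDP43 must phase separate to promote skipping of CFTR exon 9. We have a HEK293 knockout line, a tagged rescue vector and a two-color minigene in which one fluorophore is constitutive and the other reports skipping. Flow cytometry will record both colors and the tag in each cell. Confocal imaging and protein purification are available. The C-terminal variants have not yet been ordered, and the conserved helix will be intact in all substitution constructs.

The primary comparison will be wild type against a variant with only the phenylalanines of the C-terminal disordered segments changed to serine. This substitution suffices to block condensation while largely sparing splicing. Removing all aromatics would bias the answer even with the helix intact, because its two flanking tryptophans support skipping although condensation survives their loss. Those residues will be mutated in a separate construct.

Condensation will be assessed at matched nuclear concentrations, then with purified full-length protein up to 8 micromolar, above the physiological level of roughly 5. We will test with and without RNA, which can restore slight condensation.

For each cell, activity equals skipping-dependent fluorescence divided by constitutive fluorescence. We will plot activity against tag abundance, calibrating defects with disordered-domain and RNA-binding deletions. Endogenous exons will be checked in stable lines at near-physiological expression, since reporters can give a different verdict.

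Retained activity without condensation will count against a requirement, whereas lost activity will be reported as ambiguous. Neither outcome will exclude submicroscopic assemblies or address neuronal functions.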